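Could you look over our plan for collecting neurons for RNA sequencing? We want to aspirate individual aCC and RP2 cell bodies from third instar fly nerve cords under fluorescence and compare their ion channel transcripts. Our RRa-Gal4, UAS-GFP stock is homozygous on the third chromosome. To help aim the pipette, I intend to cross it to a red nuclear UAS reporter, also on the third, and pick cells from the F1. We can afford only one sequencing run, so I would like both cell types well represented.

Change the breeding before you order library reagents, because those F1 cords may offer you only aCC. At this age, a single RRa driver-GFP chromosome labels essentially that cell alone, while homozygotes show RP2 as well. Your nuclear reporter might reveal weak activity that GFP misses, but I would not stake the run on it.

First, put the nuclear reporter on the driver chromosome. Make the cross you proposed and keep virgin daughters, since meiotic recombination occurs in females. Mate them to a third-chromosome balancer stock, establish lines from single candidate males, and confirm that Gal4, GFP and the red reporter are all present. Keep a verified recombinant over TM6B marked with Tubby.

Next, cross that recombinant back to your homozygous driver stock and select non-Tubby larvae. They carry two copies of the driver and GFP, with one nuclear reporter.

Then check the anatomy in a few larvae raised at the temperature and to the age you will use for collection. Fillet them with the cord attached and stain for GFP and HRP. RP2 should sit posterior to aCC in each hemisegment. Tally the proportion of hemisegments with labeled endings on muscle 1, which aCC supplies, and on muscles 2, 9 and 10, which indicate RP2. Verify red nuclei in both cell types. Include some ordinary F1 larvae too, because experience varies between labs, and the evidence consists of images of a single stock without labeling frequencies. That is also the place to test warmer rearing if you hope to use it as a shortcut.

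Finally, collect both cell types from the verified two-copy genotype, skipping any cell whose identity is doubtful. Taking aCC from heterozygotes and RP2 from homozygotes would confound cell type with Gal4 and GFP dosage. Any control samples need the same dosage for the same reason.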